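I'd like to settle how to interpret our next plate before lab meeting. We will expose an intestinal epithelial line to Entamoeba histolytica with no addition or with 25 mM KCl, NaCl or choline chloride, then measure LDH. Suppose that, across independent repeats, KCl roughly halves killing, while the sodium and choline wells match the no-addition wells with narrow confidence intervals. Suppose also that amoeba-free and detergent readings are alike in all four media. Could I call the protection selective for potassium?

Yes, at the dose you tested. A single concentration misleads when the control salts also protect, as they can in amoebic killing assays. Salts of different potency may then all approach full protection and look alike, and it takes a titration to distinguish them. In your supposed result, sodium and choline leave killing at the no-addition level. They supply the same chloride and essentially the same osmolarity and ionic strength as KCl, so those changes alone do not explain its effect. One dose is enough.

Analyze the plate in the ordinary way. For each medium, subtract amoeba-free release from challenged release, and divide by detergent release minus amoeba-free release. Express that value relative to no addition, then compare KCl directly with each control, using independent experiments as replicates. Show all four groups with confidence intervals.

Because KCl reaches the amoebae too, save any claim about host channels for a silencing or blocker pretreatment experiment. For this plate, conclude that 25 mM KCl protects selectively relative to matched sodium and choline chloride.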